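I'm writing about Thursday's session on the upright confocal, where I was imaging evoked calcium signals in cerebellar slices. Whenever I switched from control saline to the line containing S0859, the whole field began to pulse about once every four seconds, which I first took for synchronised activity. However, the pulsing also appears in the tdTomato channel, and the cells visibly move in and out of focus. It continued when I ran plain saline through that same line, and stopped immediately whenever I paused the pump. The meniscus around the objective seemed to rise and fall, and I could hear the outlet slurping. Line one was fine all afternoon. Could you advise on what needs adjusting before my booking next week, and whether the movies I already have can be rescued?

This is movement from the bath repeatedly filling and emptying, probably because line two delivers a different flow rate. Measure both lines and match them at about 2 mL/min, checking line two for air leaks, worn pump tubing and poor clamping. Set a bevelled outlet to sip continuously, away from the objective. If pulsing persists, add a drip chamber or use gravity feed. Test with saline and a well anchored slice before your booking.

The movies may be partly recoverable. Register on tdTomato, apply those shifts to the calcium channel, take the ratio and discard defocused frames, since registration cannot restore them. Because movement coincides with drug, use your saline run through line two to estimate the residual artefact, and repeat the S0859 comparison before relying on it.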